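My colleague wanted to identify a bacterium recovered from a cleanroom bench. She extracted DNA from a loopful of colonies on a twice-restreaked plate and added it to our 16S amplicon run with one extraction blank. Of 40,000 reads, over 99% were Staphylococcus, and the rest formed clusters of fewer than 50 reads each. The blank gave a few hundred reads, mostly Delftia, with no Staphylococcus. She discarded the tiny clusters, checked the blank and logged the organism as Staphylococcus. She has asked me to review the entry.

Her entry is sound. A skin-associated genus supported by just one blank would deserve suspicion if the DNA had come straight from a bench swab. With so little template, odd molecules from reagents can become prominent in one reaction while never entering the control. Here, however, she extracted a loopful of colonies. That contains many millions of cells, whose DNA overwhelms the few copies that a kit contributes. Stray reagent molecules could not supply nearly all the reads against that competition.

I would complete the review in the normal way.

1. Match the plate label, extraction tube and sequencing index, to establish that the reads belong to this isolate.
2. Look at the plate record for uniform colonies. A single overwhelming genus is what we expect after two rounds of restreaking.
3. Confirm that standard quality and chimera filtering were applied. Dropping the tiny clusters is reasonable, because they have no bearing on the identity of the colonies.
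4. Inspect the blank for a gross problem, such as heavy carryover from a neighbouring tube. A small yield of Delftia with no Staphylococcus gives no reason to question this identification.
5. Compare the main sequence with a curated database. Keep the name at genus level, as she did, because short 16S regions often fail to separate staphylococcal species.
6. Countersign the entry and store the blank's result with it.

There is nothing to gain from splitting the blank into replicates, repeating the amplification or scaling the result to Delftia. Those measures help to separate scarce sample DNA from reagent background, and her sample DNA was abundant. One blank and a routine check were proportionate to the question.

If the cleanroom manager needs a species name, the same plate can go for MALDI-TOF identification. Otherwise, the record can stand as written.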